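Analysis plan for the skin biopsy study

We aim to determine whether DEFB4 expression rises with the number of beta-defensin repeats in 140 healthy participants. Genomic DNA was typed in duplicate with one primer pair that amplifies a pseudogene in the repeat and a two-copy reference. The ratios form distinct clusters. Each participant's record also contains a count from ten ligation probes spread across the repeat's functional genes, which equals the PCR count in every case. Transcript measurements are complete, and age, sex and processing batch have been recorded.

The usual approach is to round the calibrated ratio and treat it as the true copy number, and its flaw is that one primer pair sees only the copies it can amplify. Where a binding site carries a variant, as is especially likely in a pseudogene, an entire copy can go missing while the result remains reproducible and well clustered. An unconfirmed call must then be presented as specific to that assay.

That problem does not arise in these data. The ten probes interrogate other positions in the repeat, so a copy invisible to the PCR would still have been counted by them, leaving the PCR value one lower. No participant shows such a difference. We will therefore follow the standard analysis.

1. We will confirm that the calibration standards in each run met the laboratory's acceptance limits and that sample identifiers match across the DNA and RNA records.

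2. We will average each participant's duplicate estimates and assign the nearest integer. The column will be headed "Diploid copy number", and no value will be adjusted.

3. We will tabulate the number of participants in each class and give the median and range. The methods will state that the two typing techniques agreed throughout.

4. We will normalise DEFB4 transcript levels to the reference transcripts and take logarithms.

5. We will regress log expression on copy number, with age, sex and batch as covariates. The primary result will be the change in expression per additional copy, with its 95% confidence interval.

6. We will inspect the residuals and plot expression by copy number class to assess whether a straight line is adequate. We will also check whether the few participants with the highest counts dominate the slope.

No additional genotyping or sequencing of primer sites is planned, and the counts will be reported without an undercounting footnote.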